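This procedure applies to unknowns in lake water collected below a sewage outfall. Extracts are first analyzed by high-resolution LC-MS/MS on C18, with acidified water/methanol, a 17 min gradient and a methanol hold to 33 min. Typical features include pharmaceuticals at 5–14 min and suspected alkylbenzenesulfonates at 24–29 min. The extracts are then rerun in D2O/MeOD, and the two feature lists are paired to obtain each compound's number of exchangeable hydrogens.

1. Sort features by structure and by gradient or hold elution, because copied retention times are dependable mainly in the gradient. Allow about ±0.4 min there.
2. **Acquire and match all hold features from 15 min to beyond their normal times.** Long-tailed surfactants with polar heads can arrive up to about 10 min early, escaping narrow windows, while other compounds stay put. Check 17–20 min first for sharpened peaks.
3. Use an inclusion list, as signals roughly halve. For n hydrogens on O, N or S, add (n+1) × 1.00628 to positive ions and (n−1) × 1.00628 to negative ions.
4. Isolate about 1 m/z and check exact masses, since carbon-13 falls only 0.0029 Da below a deuterium shift.
5. Run standards, including late surfactants, in both eluents before narrowing either region's windows, because evidence for the shift is limited to one column type.
6. Require accurate mass, corresponding fragments and consistent homologue movement, since wide windows admit false partners.
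7. Search earlier full scans before extending the run, because a missing surfactant may already have eluted.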